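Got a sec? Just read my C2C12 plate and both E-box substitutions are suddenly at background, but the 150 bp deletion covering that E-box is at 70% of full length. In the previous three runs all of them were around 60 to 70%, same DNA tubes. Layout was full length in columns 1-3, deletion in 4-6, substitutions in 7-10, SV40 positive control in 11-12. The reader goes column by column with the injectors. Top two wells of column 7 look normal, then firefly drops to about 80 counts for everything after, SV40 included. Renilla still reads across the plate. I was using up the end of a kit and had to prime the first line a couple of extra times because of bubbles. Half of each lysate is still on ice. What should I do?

It looks like the firefly injector ran dry or drew air in column 7. The drop follows read order and takes out SV40 too, while Renilla has its own line, so those substitution readings mean nothing.

Reread the saved lysates today in a fresh plate. Make up enough new firefly reagent for every well plus priming, flush and prime until there are no bubbles, and keep the intake submerged. Bring reagents and lysates to room temperature.

First add reagent by hand to a few microliters of SV40 lysate. If it lights up, rerun the whole plate, so that everything shares one reagent batch. If it doesn't, test a full-length lysate to distinguish bad reagent from bad samples. Should the injector keep bubbling, pipette by hand with a consistent delay, and if you have no reagent today, freeze the lysates at -80°C.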